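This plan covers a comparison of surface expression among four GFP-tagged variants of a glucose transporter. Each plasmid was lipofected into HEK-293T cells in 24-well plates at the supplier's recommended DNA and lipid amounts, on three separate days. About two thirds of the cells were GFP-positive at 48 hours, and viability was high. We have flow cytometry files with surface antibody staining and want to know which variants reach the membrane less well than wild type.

The standard transfection conditions will be retained. Ordinary plasmid doses can depress expression in lines with strong DNA sensing, such as PC-3, where sharply reducing DNA at constant lipid is worthwhile. These cells are HEK-293T, which barely express cGAS, STING or IFI16, so there is little reason to expect that gain. We will gate on live, single, GFP-positive cells and calculate the median ratio of background-corrected surface staining to GFP. Each variant will be compared with wild type from the same day, with transfection days as replicates and confidence intervals reported.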